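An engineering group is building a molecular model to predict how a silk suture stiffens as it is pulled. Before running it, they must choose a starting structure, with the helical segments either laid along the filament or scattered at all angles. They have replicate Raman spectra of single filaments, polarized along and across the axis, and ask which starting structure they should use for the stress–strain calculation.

A helix responds differently to loads along and across its axis, so any mistake about orientation carries into the predicted stiffness. The choice follows from how helices add up in a spectrum.

For one band, write S = I∥ + I⊥ and P = (I∥ − I⊥)/S. Each structure contributes an intensity difference SP. For coexisting α- and 3₁-helices, then:

P = (SαPα + S₃P₃)/(Sα + S₃)

In amide I, theory gives perfectly axial helices Pα ≈ +0.71 and P₃ ≈ −0.73. Equal contributions yield −0.01, so this band alone could lead the group to scramble helices that are fully aligned. In amide III, the values are −0.53 and +0.89, and equal contributions leave +0.18. The decision therefore needs bands beyond amide I, obtained as follows.

1. Fit the paired spectra together across 1150–1750 cm⁻¹, retaining relative intensities and tying Gaussian–Lorentzian positions, widths and shapes.
2. Model amide I with coil at 1640, helix at 1658, β-sheet at 1671, and turns at 1684 and 1698 cm⁻¹.
3. Give amide III about six components, including 1266 (helix) and 1241 cm⁻¹ (helix plus sheet). Include the helical 1416 cm⁻¹ band and adjacent peaks.
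4. Evaluate P from heights. Obtain errors from replicates and about 15 restarts, varying initial positions and widths by ±5 cm⁻¹ and heights by 10%.
5. Verify that coil is unpolarized, sheet bands agree in magnitude, and 1266 withstands altered neighboring widths.

Choose scattered helices only if every helical band is near zero with small errors. If amide I vanishes but 1266 and 1416 are clearly polarized, build oriented helices, provisionally of both types. Opposite amide I and III signs select the dominant axial type through the values above. Other outcomes, including polarization only at 1241, leave the choice open.

Run a range of proportions and alignments, since these spectra cannot fix them independently. Two polarizations also presume axial symmetry and can overlook certain tilts. Experimental support for cancellation is sparse, so check a mixed model against solid-state ¹³C NMR.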